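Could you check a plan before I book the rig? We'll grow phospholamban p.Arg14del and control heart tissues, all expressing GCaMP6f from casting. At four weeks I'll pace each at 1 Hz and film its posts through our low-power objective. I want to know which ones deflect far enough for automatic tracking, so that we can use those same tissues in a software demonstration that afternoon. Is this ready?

All your specimens carry a probe that binds the signal driving their movement, and long exposure to such a probe can change performance. In this model GCaMP6f partly rescues mutant force, probably by buffering calcium, and slightly weakens controls. That may well happen in yours.

It misleads, though, only when the readings are taken to represent tissues without the sensor, as in estimating what the mutation costs. You are asking whether these particular tissues move enough to be tracked later that day. Any strength they owe to GCaMP6f is real, and will still be there at the demonstration.

Go ahead, with no sensor-free arm. Use the demonstration's pacing, medium and camera settings, and choose the tissues whose posts the software follows reliably.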